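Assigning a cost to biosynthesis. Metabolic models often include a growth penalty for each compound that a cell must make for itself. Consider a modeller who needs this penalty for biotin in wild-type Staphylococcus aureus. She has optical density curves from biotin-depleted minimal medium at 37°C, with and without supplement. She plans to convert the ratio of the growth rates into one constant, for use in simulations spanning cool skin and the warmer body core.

Such curves reflect whatever limits growth at the incubation temperature. At the optimum, biotin synthesis may not be limiting, so the penalty can appear to be zero. At 30°C, supplementation can raise the growth rate by roughly half. A single constant would hide this difference. Measure growth with zero and 4 nM biotin at each modelled temperature, starting with 30°C. Take each rate as the exponential slope of ln(blank-corrected OD), and calculate the penalty as 1 − (unsupplemented rate/supplemented rate). Reports conflict, so verify the temperature dependence in the strain being modelled.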